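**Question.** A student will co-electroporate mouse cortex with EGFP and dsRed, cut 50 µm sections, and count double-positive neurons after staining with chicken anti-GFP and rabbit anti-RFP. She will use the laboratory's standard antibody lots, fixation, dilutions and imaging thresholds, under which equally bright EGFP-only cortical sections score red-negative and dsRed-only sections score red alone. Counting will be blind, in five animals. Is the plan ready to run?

**Model answer.** The plan measures coincidence between two binding reagents, and such measurements overstate overlap if either reagent recognises both targets. Some rabbit anti-RFP antibodies bind EGFP, so cells containing only EGFP appear double-positive. Since co-electroporation is expected to give high overlap anyway, that error could pass unnoticed.

For it to arise, however, this antibody must produce red signal from EGFP under these conditions. We are told that it does not: EGFP-only sections of the same tissue and brightness score negative with the same lots and procedure. That is precisely the validation required, and the dsRed-only sections show that the intended target is detected.

The plan is ready. She should stain as usual, apply the established thresholds, and report the double-positive fraction of green neurons in each animal as co-expression.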